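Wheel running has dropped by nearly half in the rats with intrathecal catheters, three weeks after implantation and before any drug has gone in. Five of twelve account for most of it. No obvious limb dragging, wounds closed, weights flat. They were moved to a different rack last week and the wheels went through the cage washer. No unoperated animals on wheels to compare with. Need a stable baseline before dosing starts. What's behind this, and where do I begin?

My best bet is the wheels or their counters, given the wash and the concentration in five rats. Start by turning each wheel 20 times by hand, checking the count and comparing how long it coasts.

- Washing can strip lubricant, bend axles or shift magnets. Dry, lubricate and realign any stiff or miscounting wheels.
- The move may have changed light, noise, temperature or vibration. Check whether the five sit together, look for light during the dark phase, and return them to the old rack if possible. This usually settles in one to two weeks.
- Catheters can cause pain or cord compression without dragging. Examine the five today for tenderness, swelling, toe spread, placing, bladder function and von Frey thresholds, and check that the exit port doesn't catch on the wheel. Flat weights deserve attention if they should still be growing. Involve the vet if anything is abnormal.

Daily records will help, since an abrupt drop points to the wash or move and a gradual one to the animal. Then swap wheels between low and normal runners for three nights. If the deficit stays put, swap rack positions. If it still follows the rat, suspect the catheter.

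Hold dosing until running stays within about 15 to 20% for five to seven nights without a trend, and randomise on that new baseline.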